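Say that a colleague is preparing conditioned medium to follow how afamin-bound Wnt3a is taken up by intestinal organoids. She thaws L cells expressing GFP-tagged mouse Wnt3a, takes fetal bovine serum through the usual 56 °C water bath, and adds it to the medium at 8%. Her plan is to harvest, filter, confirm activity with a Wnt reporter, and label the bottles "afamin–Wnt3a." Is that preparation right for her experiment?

She should condition the medium with unheated serum. Serum preheated at 56 °C supplies too little functional afamin, so less of her Wnt3a ends up in the complex she wants to follow, and most sits in high-molecular-weight assemblies. If she must keep the heated stock, she should add purified human afamin to the L-cell cultures and titrate the dose.

Her reporter test cannot justify the label. The large assemblies also signal, so a strong response is compatible with very little complex. They should not be written off as dead aggregate, and obtaining more complex is not known to improve signaling.

Changing the serum will still leave a mixture, with roughly a third of the fluorescence in the afamin complex and half in assemblies. She can see the proportions by conditioning in FluoroBrite DMEM and running unconcentrated, detergent-free medium in a fluorescence-detected analytical ultracentrifuge. The complex appears near 7.0 S, and assemblies begin near 9.6 S.

For the uptake experiment, she should start with unheated serum, separate the harvest by size, and give the organoids the fraction containing the complex.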